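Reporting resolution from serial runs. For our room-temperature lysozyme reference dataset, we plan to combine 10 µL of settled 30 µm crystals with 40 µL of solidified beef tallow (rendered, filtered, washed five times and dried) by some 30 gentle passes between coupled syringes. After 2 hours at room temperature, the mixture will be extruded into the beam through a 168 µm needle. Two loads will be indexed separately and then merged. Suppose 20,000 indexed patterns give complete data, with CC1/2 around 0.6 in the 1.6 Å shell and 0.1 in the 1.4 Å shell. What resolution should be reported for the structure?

If this reference dataset later proved misleading despite good statistics, the likeliest hidden step would be the mixing and two-hour hold. Both loads get the same treatment, so they could agree perfectly while sharing a change caused by the tallow, such as slight dehydration or a bound fatty acid.

There is little to drive such a change, however. Washed tallow is mostly insoluble triglyceride, takes up very little water, and leaves the crystals with a film of mother liquor in closed syringes. Mixing it as a solid avoids heating, and lysozyme crystals of this size tolerate gentle shear well. Serious damage would show as poor indexing and lost high-angle signal, which is hard to reconcile with CC1/2 of 0.6 at 1.6 Å. A subtle change would not alter the resolution you measured. Comparing the cell with that of crystals in mother liquor, and inspecting the difference map, is enough to check it.

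The loads could also differ enough in cell dimensions to blur the merge. Differences approaching a percent would matter, but they are unlikely with one crystal batch and identical handling, and separate indexing will reveal them.

The more realistic way to get the number wrong is to let completeness set the cutoff. With 20,000 patterns, nearly every predicted reflection gets a measurement, even where it is mostly noise. A CC1/2 of 0.1 can be statistically above zero while adding almost nothing to the model, so it does not by itself justify claiming 1.4 Å.

On these figures, report 1.6 Å, with the outer-shell CC1/2, I/σ and multiplicity. That is slightly conservative, as CC1/2 probably crosses 0.3 near 1.5 Å. Run paired refinement in small steps beyond 1.6 Å, and if the extra shells improve R-free evaluated on the same reflections, adopt that limit, most likely about 1.5 Å.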